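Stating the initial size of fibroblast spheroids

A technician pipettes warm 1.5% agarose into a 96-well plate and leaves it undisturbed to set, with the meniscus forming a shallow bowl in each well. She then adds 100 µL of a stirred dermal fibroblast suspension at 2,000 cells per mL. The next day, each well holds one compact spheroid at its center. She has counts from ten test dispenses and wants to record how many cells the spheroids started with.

Most people would first multiply concentration by volume and take the cells delivered as the starting number. Here that is a sound approach.

It becomes unreliable when microwells are cast against a solid mold. Removing the mold can damage the gel, and the roughened walls can hold a sizable share of the cells away from the aggregate for days. These bowls, however, took their shape from the meniscus. Their surfaces set against air and nothing was pulled out of them, so that source of damage is absent. Cells slide down the intact, non-adhesive surface and gather at the center.

The technician can therefore proceed in the ordinary way.

1. Calculate the nominal number. A volume of 0.100 mL at 2,000 cells per mL contains 200 cells.
2. Average the ten test dispenses. This mean is the better estimate of delivery, because it reflects any error in the stock count, dilution or pipetted volume. If it differs appreciably from 200, use the counted value.
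3. Calculate the standard deviation of those counts. Random sampling alone gives a spread near the square root of the mean, or about 14 cells here. A much wider spread is a reason to look at mixing, clumping and pipetting.
4. Take the mean delivered count as the estimate of starting size, with no deduction for wall losses.
5. Record the result as cells seeded per well, giving the nominal number, counted mean, standard deviation and number of dispenses. Add how the agarose was prepared and when the spheroids were observed, and make clear that the figure comes from delivery counts.

Provided the test dispenses agree with the calculation, she can describe the spheroids as formed from about 200 cells each and continue with her experiment using the same plates.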